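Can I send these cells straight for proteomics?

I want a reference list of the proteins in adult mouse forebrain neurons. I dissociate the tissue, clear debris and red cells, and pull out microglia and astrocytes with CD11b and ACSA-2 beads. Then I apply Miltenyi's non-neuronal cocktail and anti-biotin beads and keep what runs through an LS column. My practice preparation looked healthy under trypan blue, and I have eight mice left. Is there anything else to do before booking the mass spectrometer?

Best answer: A flow-through contains every cell that carried too little label to stick, whatever its identity. The cocktail can deliver 90% neurons or better, but it can also let endothelial cells or oligodendrocytes through. Trypan blue cannot distinguish them, and their proteins would join your list.

Run RT-qPCR on another practice preparation, comparing Pecam1 and Cldn5 (endothelium) and Olig2 (oligodendrocytes) with Map2 and Tubb3. Include Aif1 and Gfap for other glia, and Rgs5 for pericytes.

If endothelium remains, incubate the cells in 80 µL of cold buffer with 20 µL of cocktail for 5 minutes at 2–8°C. Without washing, add 10 µL of CD31 MicroBeads alongside 20 µL of anti-biotin beads. Refrigerate for 12 minutes, make up to 500 µL and run the column. If oligodendrocytes remain, try anti-O4 depletion before the cocktail.

Experience differs among labs and the CD31 evidence is thin, so compare treated and untreated halves of one suspension. Count the cells too. You might recover tens of thousands or many hundreds of thousands, which determines whether you need low-input sample preparation.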